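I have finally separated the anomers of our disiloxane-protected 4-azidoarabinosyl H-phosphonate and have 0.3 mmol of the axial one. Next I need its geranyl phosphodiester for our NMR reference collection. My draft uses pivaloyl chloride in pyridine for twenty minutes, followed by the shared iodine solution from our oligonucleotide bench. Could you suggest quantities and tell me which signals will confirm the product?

Running that draft could turn much of your sugar into the wrong compound, an N-glycosyl pyridinium salt, because pyridine can displace activated anomeric phosphorus. Substitute the bulkier 2,6-lutidine throughout, and prepare your own oxidant, as the shared bottle probably contains pyridine.

Dry the salt overnight after toluene co-evaporation. Combine it with 3 mL of dry lutidine and 1.5 mmol of geraniol, wait ten minutes, and slowly add 0.75 mmol of pivaloyl chloride at room temperature. These proportions should help limit the pivaloyl by-products that allylic alcohols can bring. Book ³¹P NMR checks across roughly 22 hours and stop at completion to preserve the disiloxane.

Then give it one hour at 0 °C with 0.45 mmol of iodine in 3 mL of 50:1 lutidine/water. Work up with thiosulfate in triethylammonium bicarbonate and chloroform, run a column with 1% triethylamine present, and wash with the buffer.

Anticipate roughly 25–45%. Look for phosphorus near −2 ppm in CDCl₃, coupled to the anomeric proton by 6–7.5 Hz. Signals near −5 or −9 ppm belong to the pivaloyl by-products.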